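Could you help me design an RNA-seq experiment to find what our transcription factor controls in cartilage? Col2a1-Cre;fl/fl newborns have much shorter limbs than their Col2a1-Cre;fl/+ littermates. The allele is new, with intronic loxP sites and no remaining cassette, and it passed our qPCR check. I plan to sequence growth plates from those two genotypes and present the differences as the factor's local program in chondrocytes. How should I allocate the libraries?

Hold the libraries until you have compared growth plate protein and limb length in Cre-negative fl/fl and wild-type newborns. Intronic insertions can nearly abolish protein even without a cassette or a qPCR change. Your gene list could therefore reflect a body-wide recessive defect, which fl/+ controls would conceal.

If both measures are normal, split the libraries evenly between your planned groups. If the homozygotes are partly affected, sequence them too and assign only the additional changes to cartilage deletion. If they resemble the mutants, a local claim needs a better allele or cartilage-specific rescue.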